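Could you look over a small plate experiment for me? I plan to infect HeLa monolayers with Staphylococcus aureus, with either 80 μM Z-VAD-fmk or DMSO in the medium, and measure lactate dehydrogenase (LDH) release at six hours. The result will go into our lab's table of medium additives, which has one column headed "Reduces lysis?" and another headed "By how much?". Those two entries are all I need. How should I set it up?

Comparing drug with vehicle will give you both entries. Trouble arises when someone takes protection by Z-VAD-fmk as proof that caspases killed the cells. The compound also inhibits purified staphopain A, an S. aureus protease that speeds epithelial death, so that claim needs separate evidence. Your table asks only whether lysis falls and by how much, and the answer is the same whichever enzyme is blocked.

1. Seed the cells evenly for four conditions: infected with drug, infected with DMSO, uninfected with drug and uninfected with DMSO. Use at least three wells for each.

2. For each additive, include medium-only blanks and extra uninfected wells that you will lyse with detergent to measure maximum release.

3. Add drug or an equal concentration of DMSO an hour before infection, and replace it whenever you change the medium.

4. Infect both arms from one bacterial suspension, and give them identical washes and incubation times.

5. At six hours, collect the supernatants, including those from the detergent wells. Spin out debris and measure LDH within the kit's linear range.

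6. Subtract the blanks. Calculate percent lysis as 100 × (infected − uninfected) / (maximum − uninfected), using the controls that received the same additive. Look at the uninfected wells for any toxicity from the drug itself.

7. Run the experiment on at least three days with fresh cultures. Average the replicate wells within each day, subtract lysis with drug from lysis with DMSO, and calculate the mean of these daily differences with its 95% confidence interval.

Go ahead with this design. Enter "yes" if the interval lies above zero and "no reduction detected" otherwise, and put the difference, interval, dose and time in the second column.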